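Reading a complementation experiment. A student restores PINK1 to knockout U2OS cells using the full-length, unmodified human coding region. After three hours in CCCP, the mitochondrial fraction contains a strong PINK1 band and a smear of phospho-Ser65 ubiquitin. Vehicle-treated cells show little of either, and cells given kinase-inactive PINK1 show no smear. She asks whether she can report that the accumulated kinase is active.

She can. Abundance and activity may part company when PINK1 is fused to an outer membrane anchor. Such fusions reportedly recruit Parkin, yet can leave ubiquitin and Parkin without detectable phosphorylation even after depolarization. Laboratories disagree on this, so check any such fusion directly.

Her protein, however, is full length and unmodified. It arrives through the TOM complex and retains the helix beginning at Ile111 that packs against the C-terminal extension. Both predictors of activation are present. She should normalize her bands to a mitochondrial loading control and report a successful rescue.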